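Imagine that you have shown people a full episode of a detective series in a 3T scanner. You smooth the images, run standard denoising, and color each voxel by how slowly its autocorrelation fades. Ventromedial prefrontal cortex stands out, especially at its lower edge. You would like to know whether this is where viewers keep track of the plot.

That edge borders the sinuses, where poor signal can act like slow noise and imitate long neural memory, even after denoising. So divide each voxel's original mean by its temporal standard deviation. That is its temporal signal-to-noise ratio. Plot decay time against it, and look for worse voxels being slower. Do look, because the evidence across laboratories is mixed. Regress the ratio out, do likewise in an independently acquired dataset, and correlate the residual maps. Only what repeats deserves interpretation, and repetition alone still cannot prove that neurons produced it.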